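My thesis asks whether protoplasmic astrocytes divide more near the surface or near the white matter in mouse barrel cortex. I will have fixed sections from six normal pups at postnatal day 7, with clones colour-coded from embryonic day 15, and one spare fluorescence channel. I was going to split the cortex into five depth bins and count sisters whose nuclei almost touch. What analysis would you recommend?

Put Ki67 in the spare channel. For every pup, work out what proportion of the labelled astrocytes in each bin is positive. Nearly touching sisters turn up at all depths, so counting them would blur the upper-layer preference of recent divisions. They also linger at about a fifth of labelled cells through day 21, long after proliferation starts falling. You can still plot them as a feature of astrocyte placement, defining them as sisters less than 6 µm apart. Test your surface-versus-depth question on the Ki67 proportions, with pups as replicates.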